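**Handout: What did the reagent change?**

A hasty reader credits peroxide with all the antibacterial activity that honey loses when catalase, a peroxide-destroying enzyme, is added. But catalase can also weaken methylglyoxal, another antibacterial ingredient, possibly by binding it. Peroxide's share then comes out too large.

Likewise, Arabidopsis buds dosed repeatedly with potassium iodide to remove hydrogen peroxide form petals with a stronger superoxide signal, for unknown reasons. Altered cell shapes could reflect either oxidant. In both cases, one treatment changes two things that bear on the measurement.

**Exercise**

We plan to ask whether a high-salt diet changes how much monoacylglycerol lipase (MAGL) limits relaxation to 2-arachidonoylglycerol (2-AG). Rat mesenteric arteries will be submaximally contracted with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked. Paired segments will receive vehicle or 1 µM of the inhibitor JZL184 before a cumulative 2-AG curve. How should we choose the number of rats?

**Solution**

Any power calculation would treat the gap between paired curves as the work of one enzyme. If the reagent has a second effect, replication only makes a biased gap more precise.

JZL184 corresponds to catalase or iodide, and MAGL to peroxide. The second effect is a loss of tone, which would exaggerate MAGL's role and, if it differed between diets, invent a dietary effect. The likeness is one of logic only, since nobody knows why the tone falls.

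In these arteries, the inhibitor's own relaxing action caps its usable concentration. Sparse evidence puts the cap at 300 nM for JZL184 and 30 nM for the alternative, MAFP. Either concentration enhances 2-AG relaxation after 40 minutes, so replace 1 µM with 300 nM. In each diet group, compare inhibitor alone with vehicle in contracted segments for a full curve's duration, going lower if tone falls. Then run pilot curves at the accepted concentration, and calculate rat numbers from the variance of those paired differences.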